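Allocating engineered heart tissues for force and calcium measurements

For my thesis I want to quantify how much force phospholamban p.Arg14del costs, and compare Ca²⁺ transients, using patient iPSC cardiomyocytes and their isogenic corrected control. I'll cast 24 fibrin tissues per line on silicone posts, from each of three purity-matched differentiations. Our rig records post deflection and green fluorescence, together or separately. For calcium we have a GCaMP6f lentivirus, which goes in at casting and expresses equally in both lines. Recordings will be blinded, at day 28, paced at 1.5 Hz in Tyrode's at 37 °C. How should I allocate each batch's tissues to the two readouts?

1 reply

The tempting design is to transduce all 24 and record both signals together, which gives the most tissues per readout and pairs every twitch with its transient. Splitting costs less than it seems, though. Your biological replication is three differentiations, and once you have a dozen or so tissues per line, variation between batches will probably dominate the uncertainty.

Would the optical recording disturb force? Brief blue illumination is unlikely to, and pacing at fixed temperature removes rate differences. Interference in the other direction is more plausible, because GCaMP6f is read at a single wavelength and moving tissue changes the collected light. That can be limited during analysis and applies however you allocate.

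What concerns me is the sensor itself. GCaMP6f contains calmodulin, so you would be adding a calcium buffer to the cytosol throughout four weeks of maturation. Depending on expression, it can compete with troponin C, blunt and prolong the transient, and perturb calmodulin signalling. Equal expression sounds as though it should cancel this, but your lines differ in a regulator of SERCA, and hence potentially in their ability to compensate for altered calcium handling. The same burden could cost the mutant more force, or mask part of its deficit. With every tissue transduced, you couldn't tell, and the size of that deficit is your thesis result. Neither blinding nor the isogenic control would reveal the distortion.

I would therefore cast 16 tissues without virus and eight with GCaMP6f per line in every batch, assigned at random from the same cell suspension. Take your headline force estimate from the untransduced tissues, and compare transients in the other eight, using a region that contains the tissue throughout its contraction. Record deflection in those eight too, which will expose any large change in the genotype effect. The sensor may prove harmless at your expression level, but I am fairly confident that protecting the force measurement is worth the small loss of precision.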